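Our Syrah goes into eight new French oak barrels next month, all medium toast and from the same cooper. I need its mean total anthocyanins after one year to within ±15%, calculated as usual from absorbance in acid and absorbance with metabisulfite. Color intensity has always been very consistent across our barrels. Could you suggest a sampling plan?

Most people would trust the consistent color and assay those eight in triplicate. However, subtracting sulfite-resistant color from total color leaves a small remainder whose between-barrel coefficient of variation (CV) can be 30–50%, around tenfold that of color intensity. Replicates barely help.

Calculate your 95% margin as t × CV/√n. At 37%, eight barrels give ±31%, and you would need about 26.

Before expanding or giving up, compare your assay with HPLC or the pH-differential assay on year-old barrels. Both can give 3–10%, for unknown reasons and on slender evidence. If yours does, eight is plenty.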